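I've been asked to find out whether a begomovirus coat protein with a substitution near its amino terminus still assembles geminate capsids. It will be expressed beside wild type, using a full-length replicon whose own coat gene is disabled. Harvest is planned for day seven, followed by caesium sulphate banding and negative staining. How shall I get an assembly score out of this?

The obvious worry is wild-type protein from the replicon rescuing the mutant, but the disabled gene excludes that.

I'm less comfortable with my instinct to count everything shaped like a peanut. That treats a visible boundary as proof of a particular structure, when unrelated arrangements can draw the same boundary and get counted too. It happens in gel imaging, where software takes a droplet stranded inside a pore for the pore's wall, and reports too small a diameter from a perfectly good image.

My false boundary would be the place where two independent shells touch. With full-length DNA, a protein that cannot form the geminate interface can still turn out many such doubles, probably linked by shared DNA. The gradient wouldn't warn me, because density mostly follows the protein-to-DNA ratio. I would overestimate assembly, perhaps missing a complete defect.

So the score has to rest on the join. A pair is geminate only if a straight line divides it across its entire width, and two rounded edges make it a double. I'll settle those criteria on wild type, have a colleague code the images, and keep uncertain particles separate. For each protein I'll report geminates over all classified particles, and geminates over geminates plus doubles.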